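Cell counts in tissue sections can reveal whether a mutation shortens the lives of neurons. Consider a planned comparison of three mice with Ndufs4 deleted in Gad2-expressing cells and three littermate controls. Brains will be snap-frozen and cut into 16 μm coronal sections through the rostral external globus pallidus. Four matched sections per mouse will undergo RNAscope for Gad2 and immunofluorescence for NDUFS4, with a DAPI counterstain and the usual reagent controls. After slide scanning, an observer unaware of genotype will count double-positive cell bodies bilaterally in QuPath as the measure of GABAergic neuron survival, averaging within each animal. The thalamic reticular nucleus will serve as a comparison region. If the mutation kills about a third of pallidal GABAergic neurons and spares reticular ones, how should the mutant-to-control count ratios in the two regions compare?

Your count requires a cell to contain both Gad2 RNA and NDUFS4 protein, but the mutation removes NDUFS4 from precisely those cells. A living mutant neuron will therefore drop out of the count just as a dead one does. Even with no death at all, double-positive cells would largely disappear from both the pallidum and the reticular nucleus, which also expresses Gad2. What remains would mostly reflect incomplete recombination, residual protein or signal from overlapping non-GABAergic cells and processes. Reagent controls won't reveal this, because the antibody would be working correctly.

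You might also worry that stressed neurons survive but turn down Gad2. RNAscope detects individual transcripts and Gad2 is abundant in these neurons, so expression would have to fall drastically before cells were missed. That is a much smaller concern than the built-in loss of NDUFS4, although it is worth checking puncta per cell.

You should expect mutant-to-control ratios near zero in both regions, rather than about 0.67 in the pallidum and 1.0 in the reticular nucleus. Any difference between them would not be a reliable measure of survival. Count Gad2-positive cell bodies with DAPI nuclei regardless of NDUFS4 staining, and use NDUFS4 separately to confirm deletion. That count should give about 0.67 and 1.0 under your hypothesis, and you can obtain it from the same scans. An independent neuronal marker or Nissl count on adjacent sections would help confirm that the missing cells are really gone.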